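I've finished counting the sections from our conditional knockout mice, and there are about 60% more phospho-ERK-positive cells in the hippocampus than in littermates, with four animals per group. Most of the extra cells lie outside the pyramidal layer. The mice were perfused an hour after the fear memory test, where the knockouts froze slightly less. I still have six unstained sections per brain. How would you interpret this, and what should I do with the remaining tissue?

I'd read this as a possible change in which cells have active ERK, and wouldn't link it to memory yet. Outside the pyramidal layer, and assuming they aren't dentate granule cells, the extra cells are most likely glia or interneurons. My first bet is reactive astrocytes, especially if your Cre targets excitatory neurons. Next is increased interneuron recruitment, then microglia. If your Cre is active in any of those populations, a direct effect of the deletion moves to the top.

The timing also matters. Retrieval-induced phospho-ERK is often declining by an hour, and without home-cage controls you can't separate a higher baseline from a larger or longer response. Slightly less freezing with four mice per group tells you very little.

Before using any tissue, go back to your images. Plot one value per mouse, split by layer and normalized to area, to check that one animal isn't driving the increase. Look at cell shape too, and check whether the high counts come from poorly perfused brains, since blood cells and vessels can give false signal.

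Then use two sections per brain for phospho-ERK with GFAP and Iba1, and two for phospho-ERK with GAD67 and NeuN. Keep the last two until you know the cell type, then use them to test whether those cells have lost your protein, or for interneuron subtypes. Try the panels on spare tissue first, including a secondary-only control, because anti-mouse secondaries pick up endogenous IgG. Match anatomical levels, stain everything together, and count blind on confocal stacks. Store free-floating reserves in cryoprotectant at minus 20 °C.

Positive glia with enlarged processes and more GFAP or Iba1 would suggest ongoing tissue stress, while positive interneurons with quiet glia would favor a circuit change. Either way, the next cohort needs home-cage animals and groups at about 15 and 60 minutes, with roughly 12 per genotype for any claim about freezing.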